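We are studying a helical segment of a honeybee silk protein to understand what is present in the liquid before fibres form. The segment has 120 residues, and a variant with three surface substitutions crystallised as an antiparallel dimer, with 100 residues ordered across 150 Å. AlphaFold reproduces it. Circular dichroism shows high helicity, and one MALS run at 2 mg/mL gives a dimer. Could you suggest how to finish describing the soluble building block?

The decisive missing measurements are length and thickness. Two chains folded into hairpins can form a short four-helix bundle with your observed mass and similar helicity. Because alternative packings have comparable energies, both the crystal and AlphaFold could miss it.

1. Measure wild-type and variant masses from 0.5 to 5 mg/mL. Even substitutions that improve solubility can change the assembly.

2. Collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) for each, under conditions giving one dominant species.

3. Calculate the distance distribution, P(r), and read its maximum dimension. At 1.5 Å per residue, your complete chain could span 180 Å, depending on the unresolved ends. Something around 75–90 Å would suggest doubling back.

4. Determine the cross-sectional radius from ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q = 4π sin(θ)/λ. Stay in the linear region with qRc below about 1.3. Expect 8–9 Å for two helices and 10–14 Å for four. These empirical ranges do not hold for mixtures or globular proteins. A dimer that is both short and thick probably has two helices per chain.

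5. Add the missing residues to every candidate and fit the whole curve, comparing residuals and χ². Values around 1–2 are encouraging only if mass, length and thickness also match.

6. If hairpins are indicated, model them and refit. Should an extended antiparallel tetramer structure be available, cut it at the midpoint and connect adjacent helix ends with short loops, keeping the hydrophobic core.

7. Run replicate molecular dynamics alongside controls shifted in register by one to eight residues. A plausible model should hold together while the controls drift.

Evidence for this kind of misleading agreement is thin, so its frequency is unknown and your rod may be right. Any compact fold remains a model, and choosing between similarly shaped registers or orientations takes crosslinking or mutagenesis. Until you have scattering data, describe the solution architecture as untested.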